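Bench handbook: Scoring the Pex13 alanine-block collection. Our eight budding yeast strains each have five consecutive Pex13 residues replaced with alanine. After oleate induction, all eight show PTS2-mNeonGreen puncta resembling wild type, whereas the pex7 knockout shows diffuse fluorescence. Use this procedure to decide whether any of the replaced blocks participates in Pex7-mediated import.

Make Pex7 scarce, while keeping wild-type import intact, before scoring any block as unimportant. Yeast has enough reserve Pex7 to deliver cargo despite a real fault, and the knockout cannot expose that reserve.

1. Insert a tetracycline-responsive riboswitch immediately upstream of the PEX7 start codon in wild type and all eight mutants. Retain the native-expression strains and the knockout for comparison. Add mCherry-PTS1 throughout to monitor Pex7-independent import.

2. Induce for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline. Give controls the same treatment so that drug effects are shared.

3. Blot for Pex7 using a single C-terminal epitope, after verifying that the tagged protein works. Seek roughly tenfold less protein, equally across strains, because uneven depletion can mimic a phenotype. Use less tetracycline if wild-type import falters. Always check this, as the precedent is one motif assessed mostly qualitatively.

4. Calculate peroxisome-to-cytosol fluorescence in both channels, and compare each mutant with wild type at the same Pex7 level. A green deficit that emerges on depletion, with red unchanged, identifies a masked contribution. Deficits in both point to a general import problem.

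5. Fractionate the native-expression strains, because good puncta can coexist with stranded Pex7. Clear at 2,000g, pellet at 20,000g, and determine the pellet's share of total Pex7. Immunoprecipitate weak samples first. An increased share suggests impaired return to the cytosol.

6. Confirm that any enrichment disappears on deleting PEX18 and PEX21 but largely survives removal of the PTS1 receptors. This ties it to Pex7's own entry route. Use protease protection before describing Pex7 as inside.

7. Record blocks with an exposed defect as required under limiting Pex7. Depletion does not tell you whether entry or recycling suffered. Record strains imaged only at native levels as having no detected defect at that level, with their role undecided.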